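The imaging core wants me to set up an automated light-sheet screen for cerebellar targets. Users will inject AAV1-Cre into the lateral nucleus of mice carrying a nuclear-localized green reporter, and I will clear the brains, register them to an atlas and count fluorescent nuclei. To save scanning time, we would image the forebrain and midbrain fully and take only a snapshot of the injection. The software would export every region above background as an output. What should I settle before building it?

A hasty export could announce reuniens or the suprachiasmatic nucleus as a cerebellar output when its Cre came from somewhere else. Both receive parabrachial input. In Ai14 mice, cerebellar injections of AAV1-eGFP-Cre tend to infect some parabrachial neurons directly, however contained they appear, and a tiny amount of Cre is enough for labeling. Our reporter differs, so I need to check before trusting that snapshot. Better counting cannot tell me where Cre originated.

I will suggest limited volumes aimed dorsally, clear of the superior cerebellar peduncle, while telling users that this is practicable, has not been shown superior, and may miss real targets. A 120 nL injection fills most of the lateral nucleus but can still enter the interposed, vestibular and cochlear nuclei.

The scan must therefore cover those structures, the full ipsilateral parabrachial nucleus, and its targets. A nuclear reporter will not show fibers, so an empty amygdala should not reassure me. Nor should the software reject a brain just for green parabrachial nuclei, since real cerebellar input can produce them.

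Anyone whose conclusion rests on a parabrachial target will need to co-inject a red, Cre-independent marker that does not cross synapses. I will look for red parabrachial cell bodies, which suggest either leakage or retrograde uptake. An empty red channel makes leakage less likely but leaves room for trace infection. For brains with substantial direct infection, my first move will be to rerun the summary without them and see whether the target remains.

The biggest change is to the export itself. I will check hits against conventional tracing, since a recurring leak would pass any reproducibility filter. Established targets such as the superior colliculus and motor thalamus will be exported as outputs. Unexpected hits with parabrachial input will be exported as unresolved until the user confirms each step independently, for instance with retrograde tracers.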